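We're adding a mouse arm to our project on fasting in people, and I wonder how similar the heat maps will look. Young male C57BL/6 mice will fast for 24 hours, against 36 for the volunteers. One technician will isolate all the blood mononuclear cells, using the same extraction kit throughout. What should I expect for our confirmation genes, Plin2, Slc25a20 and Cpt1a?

One yardstick is being applied to two organisms here. Uniform handling removes technical differences, but it can't make their cells regulate a gene alike. Wherever a marker is assumed to be universal, a difference in that marker is easily mistaken for absence of the whole response.

Your volunteers should show increases in all three of these PPARα targets. The mouse columns may be neutral for Slc25a20 and Cpt1a and the opposite colour for Plin2, tempting you to write off that arm. The explanation is unknown, though the two fasts may represent different metabolic stages. Evidence from other laboratories is mixed, so run a few mice first and check.

Give each species its own confirmation genes. Keep the present trio for people, and judge the mice by Srebf1, Insig1 and Scd1, expecting all three to go down with repression of the SREBP-1 pathway. The first two should also fall in your volunteers, although human SCD may not. Accept the mouse arm if that panel drops across the group, with β-hydroxybutyrate about 1 mM and weight down roughly 13%.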